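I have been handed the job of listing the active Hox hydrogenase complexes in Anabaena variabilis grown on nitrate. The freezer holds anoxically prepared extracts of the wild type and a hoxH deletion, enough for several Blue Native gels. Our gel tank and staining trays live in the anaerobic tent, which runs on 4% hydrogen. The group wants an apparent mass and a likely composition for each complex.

A complete list depends mostly on the gas above the stain. Dissolved H2 is about 0.8 mM times its partial pressure in atmospheres, so a tray in the tent gets around 32 µM. Hydrogen is the substrate and also helps reactivate oxidized enzyme. Complexes tolerate a shortage unequally, so I could miss a dominant one.

I will run duplicate chilled, anoxic gels with 300 µg per lane, including the deletion. Inside the tent, I will seal one in a gas-tight jar with anoxic buffer and 1 mM benzyl viologen. Then I will flush it with 100% H2 at the vented station and photograph it unopened until no new bands appear. The other gets identical dye and time under tent gas, purely for comparison. The evidence for this effect is qualitative and comes from one enzyme, so that pair is my own check.

Every band absent from the deletion goes for mass spectrometry. I will match apparent masses to summed subunit masses, allowing repeats, and keep assignments provisional because complexes can migrate together.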